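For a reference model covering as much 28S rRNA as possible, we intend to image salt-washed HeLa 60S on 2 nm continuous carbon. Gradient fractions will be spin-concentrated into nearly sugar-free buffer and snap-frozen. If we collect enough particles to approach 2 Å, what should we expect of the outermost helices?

Retain about 12% sucrose in the stock and 1.2% on the grid, or those helices may be needlessly faint.

A map is an average, so a helix's density scales roughly with the fraction of particles holding it in place. Low-sucrose preparation of frozen subunits can cause aggregation and reduce that fraction, even on carbon, mimicking natural flexibility. The core still aligns, so 2 Å remains attainable. Collecting more particles leaves the fraction unchanged, whereas sucrose, on limited evidence, raises it.

Expect improved helices that remain weaker than the core. With the critical stage unidentified, keep sucrose throughout.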